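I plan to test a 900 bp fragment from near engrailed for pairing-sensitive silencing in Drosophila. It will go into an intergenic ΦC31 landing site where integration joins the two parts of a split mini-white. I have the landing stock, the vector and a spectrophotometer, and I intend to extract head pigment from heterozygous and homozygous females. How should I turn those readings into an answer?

Integrate the empty reporter at that site too, and measure both its genotypes, matched to your test flies for age and sex. At some sites, this reporter alone gives homozygotes several times to roughly ten times the pigment of heterozygotes, so a test line that merely doubles could be strongly repressed in homozygotes.

Subtract background, then divide your test line's heterozygote/homozygote ratio by the empty reporter's. Report all four pigment values. Read a score near 1 as little or no pairing-sensitive silencing, and a higher score as evidence for it.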